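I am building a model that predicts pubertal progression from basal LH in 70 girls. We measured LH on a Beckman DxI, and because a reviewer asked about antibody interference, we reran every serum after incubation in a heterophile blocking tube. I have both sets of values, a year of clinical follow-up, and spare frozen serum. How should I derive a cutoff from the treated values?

The usual approach takes blocked values as corrected, but on this assay the tubes themselves can inflate LH. Most sera barely move, while a substantial minority jump roughly 2- to 40-fold, enough to make prepubertal girls look pubertal and distort your cutoff. No single correction factor repairs that.

Before modeling, calculate each treated/untreated ratio and run both aliquots on Roche Cobas. Treat rises confined to Beckman as probable artifacts. Derive the cutoff from untreated values, investigating any that disagree with Roche beyond the usual bias. Evidence on frequency is limited, so count the jumps in your own sera.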